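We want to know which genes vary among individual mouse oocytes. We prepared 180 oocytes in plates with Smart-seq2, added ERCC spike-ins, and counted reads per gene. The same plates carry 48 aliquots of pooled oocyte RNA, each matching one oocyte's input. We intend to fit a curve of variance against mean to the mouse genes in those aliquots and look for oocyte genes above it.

Each read count arises in two stages: molecules are captured, and each then yields a variable number of reads. If captures are Poisson with mean λ, and reads per molecule have mean a and variance s², then μ = λa and the variance is λ(a² + s²), a multiple of μ. Efficiency differences between wells add a quadratic term, giving variance ≈ αμ + φμ². Both coefficients must be measured.

Fitting misleads with droplet UMI counts, where endogenous noise can be nearly Poisson given depth, and spike-ins, unequal totals or biology inflate the curve. Even there, findings differ between labs and need checking against a uniform RNA control.

Smart-seq2, however, counts amplified reads without UMIs, so the extra noise is real. Your aliquots measure it on the relevant transcripts, free of differences between oocytes.

Go ahead as intended. Normalise for depth, fit α and φ to the aliquots, inspect the residuals, and test oocyte genes against that curve, controlling the false discovery rate. Remember that aliquots cannot capture uneven lysis.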